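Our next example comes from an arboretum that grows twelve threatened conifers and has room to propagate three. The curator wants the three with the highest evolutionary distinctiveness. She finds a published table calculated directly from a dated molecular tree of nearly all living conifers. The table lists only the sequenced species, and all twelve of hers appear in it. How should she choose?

Establish where the candidates' scores came from, because that determines whether she can compare them directly. Here, all twelve were calculated on the same tree. Each branch's length was divided equally among its descendant species, and each species collected its portions from root to tip. She can therefore sort the twelve values and propagate the top three.

When would I stop her? I would do so if some candidates had been absent from the tree and assigned values from their relatives. A genus average tends to flatter such a species, while a share of its relatives' scores tends to shortchange it. She would then need complete trees or independent divergence dates. Her table contains no such entries.

Nor should she mark the scores down because a few conifers went unsampled. Omitting relatives does raise distinctiveness, but that need not shift scores noticeably overall. The evidence on this is limited and mixed, so check it in your own group against a fuller tree when one appears. Meanwhile, our curator can start taking cuttings.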